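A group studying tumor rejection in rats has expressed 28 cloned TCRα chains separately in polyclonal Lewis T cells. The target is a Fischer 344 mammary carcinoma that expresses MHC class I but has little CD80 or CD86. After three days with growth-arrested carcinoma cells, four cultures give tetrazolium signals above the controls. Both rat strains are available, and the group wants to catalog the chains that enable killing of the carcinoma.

The scarcity of CD80 and CD86 matters because these molecules provide costimulation. A tetrazolium signal rises as viable cells accumulate, which requires both recognition and enough support to divide. Killing can occur without that expansion. A flat signal can therefore come from either an unreactive culture or a poorly stimulated killer.

To separate them, offer the same MHC on professional antigen-presenting cells. Culture 100,000 responders with 300,000 mitomycin-treated Fischer splenocytes for 72 hours in triplicate, using Lewis splenocytes as controls. Run the tumor assay alongside. Within each assay, require a response significantly above the chain's own backgrounds and above untransduced and vector-only cells.

Because splenocytes may lack tumor antigens, advance chains passing **either** assay. Because they may also display antigens the tumor lacks, let killing decide. Incubate candidates with fluorescent carcinoma cells at 2:1 for 24 hours, and keep those that raise the dead fraction significantly above controls while sparing a Lewis tumor.

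Tumor-only screening might lose half the killers, but that estimate rests on limited mouse evidence and the mechanism is unproven. Check by testing some double negatives too.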